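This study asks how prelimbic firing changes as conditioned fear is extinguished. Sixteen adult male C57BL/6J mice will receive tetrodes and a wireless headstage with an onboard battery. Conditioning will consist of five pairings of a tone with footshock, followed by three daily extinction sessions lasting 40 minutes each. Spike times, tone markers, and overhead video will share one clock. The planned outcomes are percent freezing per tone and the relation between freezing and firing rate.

Freezing will be an outcome in implanted mice only if a pilot shows that it is scorable. A mouse propping its headstage on the floor or wall looks much the same resting as freezing, even to trained raters. Including that time could conceal extinction, while excluding it would remove true freezing. Evidence for this problem is qualitative, and no safe load is established.

We will weigh the complete assembly, cement and battery included, and keep it light, low, and centered. Before the main surgeries, habituated, unconditioned pilot mice will be filmed from above and from the side for 40 minutes, with and without the headstage. We will compare locomotion, immobility, and propping. Device-induced propping, or added immobility exceeding day-to-day variation, will trigger a repeat with a reduced or counterbalanced load.

Once posture is normal, we will calibrate motion scoring and verify low baseline immobility that rises with conditioned tones. Uncertain time will be reported separately and analyzed both ways.

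If it remains common, freezing will come solely from an unequipped cohort on the identical protocol, and firing will be compared between tones and baseline.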